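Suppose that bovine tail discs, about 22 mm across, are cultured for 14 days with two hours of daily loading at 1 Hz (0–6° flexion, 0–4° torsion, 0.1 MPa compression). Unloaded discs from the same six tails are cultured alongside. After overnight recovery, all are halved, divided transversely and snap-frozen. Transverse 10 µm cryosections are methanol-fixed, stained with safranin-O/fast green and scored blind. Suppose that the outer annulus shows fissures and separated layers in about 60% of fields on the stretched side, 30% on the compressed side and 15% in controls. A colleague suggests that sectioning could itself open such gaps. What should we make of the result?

Let's start with what cryosectioning assumes. It works best on soft, fairly uniform tissue that freezes into one block and cuts evenly. The annulus has stiff collagen layers with alternating fibre directions and weaker interfaces, so the blade can certainly part them, and our colleague's mechanism is real.

But how much can it explain? Our controls came from the same tails and went through the same freezing, cutting and fixation, so their 15% estimates the combined background of artefact, culture effects and existing defects. To explain 60%, sectioning would need to open gaps about four times as often on the stretched side. Loading might weaken interfaces that the blade then opens, but that would still be damage from loading.

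Could blade direction favour one side? It might if we always mounted the pieces alike, but we would need a large directional effect, and both loaded sides exceed the controls. The pattern also fits the mechanics, since flexion and torsion together strain fibres most on the stretched side.

We should therefore read this as loading-induced damage to the outer annulus, greatest on the stretched side, at roughly 45 percentage points above background against 15 on the compressed side. Sectioning may contribute to the baseline and widen individual gaps, but it is unlikely to explain the difference.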